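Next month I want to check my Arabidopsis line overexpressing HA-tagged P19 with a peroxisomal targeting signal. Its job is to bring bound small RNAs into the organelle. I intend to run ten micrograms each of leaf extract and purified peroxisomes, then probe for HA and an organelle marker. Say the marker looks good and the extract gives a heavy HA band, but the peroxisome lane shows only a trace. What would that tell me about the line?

It would tell me that the protein is expressed, but I couldn't call delivery a failure. HA-tagged P19 can look weak in peroxisomes while bringing its small RNAs there, and Flag-HA-tagged P15 shows this more strongly. An antibody against the protein itself may give a weak band too.

What I really need is to look for the RNA. That means growing a line with the same fusion minus the signal and purifying peroxisomes from both together. I'll use 20 g of unfrozen rosettes each, after 16–20 hours of darkness, and confirm that hydroxypyruvate reductase levels match. Then I'll pick a known P19 cargo, verify it in both total RNA samples, and probe both organelle preparations for it.

My single loading needs changing as well. I'll run a series and give the fusion blot more peroxisomal protein than the marker blot, though the band may stay faint.

If I see neither protein nor cargo, I'll record import as unproven. If the cargo turns up only with the signal, the line stays.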